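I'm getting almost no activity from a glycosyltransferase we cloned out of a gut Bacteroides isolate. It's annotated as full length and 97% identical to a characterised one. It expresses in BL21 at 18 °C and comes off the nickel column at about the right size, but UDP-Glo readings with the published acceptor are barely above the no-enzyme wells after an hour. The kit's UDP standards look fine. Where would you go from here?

I'd suspect the reaction conditions first, since the UDP standards only validate detection. Desalt a fresh prep to remove imidazole, and check the donor, pH and metal against the paper. Many GT-A enzymes need manganese or magnesium, while GT-B enzymes usually don't. Start with 50 mM HEPES at pH 7.5, 100 µM fresh ultrapure donor and acceptor above its published Km, with and without 5 mM of each metal. Try 0.1, 1 and 5 µM enzyme for one hour and overnight, with no-enzyme and no-acceptor controls. Spike UDP into one complete reaction to check for signal suppression.

Next is inactive protein, because soluble aggregates also purify on nickel. Run size exclusion and confirm the band by anti-His blot or MS. If it elutes in the void, try an MBP fusion, and if it looks well behaved, move the tag to the other end.

Third is the sequence. Sequence the whole plasmid, check the annotated start, and map the differences onto a structure or AlphaFold model. At 97% identity, one substitution near the active site can still kill activity or change specificity. Donor hydrolysis without extra signal from the acceptor would make me screen other acceptors.

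The most useful control is the published enzyme, prepared alongside yours. If both fail, look at the assay and substrates. If only yours does, revert the suspicious residues.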